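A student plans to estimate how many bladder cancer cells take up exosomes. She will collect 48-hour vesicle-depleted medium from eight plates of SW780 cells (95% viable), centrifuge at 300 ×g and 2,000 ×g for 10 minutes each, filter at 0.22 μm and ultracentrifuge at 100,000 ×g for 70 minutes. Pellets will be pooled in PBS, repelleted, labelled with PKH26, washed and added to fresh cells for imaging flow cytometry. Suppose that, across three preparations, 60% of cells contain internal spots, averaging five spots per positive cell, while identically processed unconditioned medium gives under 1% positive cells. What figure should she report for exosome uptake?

The cytometer detects concentrated PKH26, whatever carries it. Dye aggregates and labelled residual serum particles can pellet and enter cells, so internal spots could appear without any exosomes. If those were responsible, however, identically processed unconditioned medium should also give many positive cells. It gives under 1%, against 60%. Dye may aggregate or be recovered somewhat differently when vesicles are present, but that difference would have to be very large to explain such a gap.

That blank cannot account for membrane fragments from broken SW780 cells, such as endoplasmic reticulum, which would also take up dye. Here the cultures are 95% viable and are never homogenised, the two clearing spins remove cells and large debris before filtration, and the 0.22 μm filter removes most remaining large material. Some small fragments will survive, but to change the result substantially they would have to supply much of the labelled membrane, rivalling 48 hours of secretion by healthy cells. That is unlikely. With positive cells averaging five spots, removing a small contaminating share would mainly reclassify a few cells with only one spot. A blot for calnexin alongside CD63 or CD9 would document purity, but there is no basis for applying a correction.

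She should report that about 60% of cells showed detectable uptake at the dose and incubation time used, with the variation across the three preparations and the control value of under 1%. The material is best described as a PKH26-labelled, exosome-enriched small vesicle preparation, since centrifugation does not establish endosomal origin. Five spots per positive cell, equivalent to about three per cell overall, is a useful secondary figure, provided that it is given as fluorescent spots and not as individual exosomes.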